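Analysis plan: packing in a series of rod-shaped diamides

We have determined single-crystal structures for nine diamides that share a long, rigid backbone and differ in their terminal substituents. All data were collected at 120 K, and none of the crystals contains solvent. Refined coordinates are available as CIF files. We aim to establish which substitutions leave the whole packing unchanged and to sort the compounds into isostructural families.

A hasty analysis could place two compounds in one family when only part of their packing agrees. XPac can report a three-dimensional construct, or shared periodic arrangement, built from alternate molecules alone. Mercury's default 15-molecule overlay can stay within a double layer of rods and miss a change in stacking. Because these weaknesses differ, each pair must pass both tests.

1. We will run XPac on corresponding backbone atoms at default tolerances and inspect every 3-D construct for omitted molecules. Neither a low dissimilarity index, x, nor the lack of solvent will excuse a pair from this inspection.

2. We will run Crystal Packing Similarity in Mercury, allowing molecular differences, with initial tolerances of 20% for distances and 20° for angles. Given the backbone's length, we will use 30 molecules, or at least 20 if computing time is limiting.

3. We will view each cluster and enlarge it until it extends beyond a double layer. Marginal mismatches will be examined to decide whether the tolerances are appropriate.

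4. We will tabulate the matched count beside each root-mean-square deviation (RMSD), since that value ignores unmatched molecules. Cells will be compared in a common setting, and any doubled axis will be investigated.

5. A pair will be classed as isostructural only when its construct accounts for all molecules and its enlarged cluster overlays in full. We will report x, the count, the RMSD, the atom selection and the tolerances. Pairs with XPac evidence alone will be listed as sharing a 3-D construct. Where the tests conflict, we will describe the common subset or layer and how the rest differs.

Families will rest on direct pairwise comparisons, because two compounds that each share a layer with a third may share different layers with it. Similarity of substituents will not count as evidence. How often partial matches pass as complete ones is not established, so our inspections may well confirm most initial matches.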